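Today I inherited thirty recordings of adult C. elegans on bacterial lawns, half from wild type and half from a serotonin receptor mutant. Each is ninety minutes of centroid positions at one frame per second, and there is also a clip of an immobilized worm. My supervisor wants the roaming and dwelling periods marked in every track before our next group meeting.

My hidden Markov model needs Student's t emissions (ν = 5). With Gaussians, even on log speeds, one aberrant frame could force a switch and shred the bouts. I will fit with pooled covariance and switching fixed at 1/86,400 per frame, then vary that penalty because it affects durations.

Turning angle is noisy in slow worms and mostly records reversals, so I will simply flag v₁·v₂ < 0. Acceleration stays, since it correlates with speed during dwelling. I will transform both by asinh(value/noise), using the immobilized worm for noise.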